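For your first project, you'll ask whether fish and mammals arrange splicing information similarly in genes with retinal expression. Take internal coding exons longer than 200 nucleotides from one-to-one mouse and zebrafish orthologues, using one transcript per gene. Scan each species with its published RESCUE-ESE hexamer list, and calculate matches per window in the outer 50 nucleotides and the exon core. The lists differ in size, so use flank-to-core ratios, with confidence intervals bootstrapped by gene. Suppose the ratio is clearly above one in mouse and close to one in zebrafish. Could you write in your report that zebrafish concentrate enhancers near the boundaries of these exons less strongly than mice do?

Let's start with what the ratio removes. If one list simply has more hexamers, we expect more matches in both flank and core, and that common factor cancels. Counting per window handles the unequal region lengths, and exons over 200 nucleotides leave us a core of more than 100. Orthologues keep the gene sets comparable, while one transcript per gene and bootstrapping by gene guard against counting related exons as independent evidence.

But when we move from mouse to zebrafish, we change both the exons and the list we measure them with. RESCUE-ESE lists are statistical predictions, chosen for enrichment in exons over introns and in exons with weak over strong splice sites. Each reflects its own genome's composition and the data available, so the lists differ in membership as well as size, and hexamers need not share a positional profile.

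Suppose we had identical exons in both species, with A-rich motifs concentrated near the boundaries and other motifs spread evenly. A list dominated by the first kind would give us a ratio above one, while a list with many of the second would pull it towards one. We would get exactly the proposed result with no species difference at all, and the bootstrap would not warn us, because every resample uses the same lists. We might argue that each list suits its own species' splicing factors, but we have no evidence that they capture real enhancers equally well.

We can separate these explanations cheaply by scanning both exon sets with each list and with the shared hexamers, then bootstrapping the species difference over orthologue pairs. If mouse stays higher whichever list we use, we can report weaker boundary enrichment of predicted enhancers in zebrafish. If the contrast follows the list, we cannot attribute it to exon organisation.

So we shouldn't write that sentence yet. Until we run the crossed scan, we risk reporting a difference between two hexamer lists as a difference between two animals.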